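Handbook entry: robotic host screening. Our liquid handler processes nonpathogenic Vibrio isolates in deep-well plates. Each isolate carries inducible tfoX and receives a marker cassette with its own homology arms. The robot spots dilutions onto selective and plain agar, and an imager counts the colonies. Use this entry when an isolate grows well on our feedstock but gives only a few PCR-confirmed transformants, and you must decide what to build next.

1. Build an inducible tfoX-qstR operon before deleting the nuclease gene dns. Uptake and integration genes also need QstR, and sparing DNA cannot switch them on.
2. Run empty vector, tfoX and tfoX-qstR in replicate wells with equal donor, so only the regulators differ.
3. Compare log(resistant colonies/viable cells) to allow for unequal growth. A large gain suggests QstR was limiting.
4. Judge each isolate separately, because evidence is thin. Weak transformers may gain 100-fold, but expect little from strong ones or those yielding nothing.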